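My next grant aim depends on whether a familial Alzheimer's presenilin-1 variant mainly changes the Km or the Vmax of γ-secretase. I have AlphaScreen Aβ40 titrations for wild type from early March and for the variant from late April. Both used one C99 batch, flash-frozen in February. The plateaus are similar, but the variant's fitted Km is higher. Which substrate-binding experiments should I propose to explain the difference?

Confirm the difference before building an aim on it, because genotype is confounded with substrate age. As C99 sits at −80°C, especially past a week, low-substrate signals can scatter, lag or step while the plateau holds. That could alter a fitted Km by itself. Bead bridging by Aβ aggregates is the suspected cause. The evidence is one laboratory's observation, and the error has no known size or direction, so you cannot correct the old fits.

Purify new C99 and, immediately after neutralizing and quantifying it, titrate wild type and variant side by side. Read promptly against standards containing the same C99 concentration as the diluted samples.

Next, serially dilute low-substrate reactions from both enzymes. Measured concentration times dilution factor should be constant within replicate error. Synthetic standards cannot substitute, since they miss the artifact. If no range passes, repeat with another fresh preparation.

Fit passing data to v = Vmax[S]/(Km + [S]). Propose binding experiments if the shift survives, remembering that an apparent Km for Aβ40 is not itself a binding constant.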